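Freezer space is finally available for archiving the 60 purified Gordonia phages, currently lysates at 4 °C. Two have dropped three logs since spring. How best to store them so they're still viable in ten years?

I'd keep them at −80 °C as fresh, high-titre lysates with cryoprotectant. Aim for at least 10^9 PFU/mL, filtered, in phage buffer with 10 mM magnesium and 1 mM calcium. Add DMSO to about 7%, as is usual for actinobacteriophages, or glycerol to 15 to 20%. Freeze five or six small aliquots each in gasketed cryovials, split between two freezers if possible, and archive the host strains too.

Rescue the two declining phages first. Plate them from what remains, flood webbed plates, and freeze the harvest promptly. Titre the other 58 and regrow only the weak ones, since every passage invites mutations and mix-ups.

Thaw a test aliquot of each after a week, and keep the fridge stocks until it passes. For any that lose more than a log, and for your two unstable ones regardless, also freeze infected cells: let the phage adsorb to growing host for 15 to 20 minutes, add glycerol, and freeze before lysis. Recover by plating with fresh host. Frozen DNA is a useful extra backup for confirming identity, and may allow recovery by electroporation.

Recheck the fragile ones and a rotating handful annually. Work from a fridge stock or scrape a designated frozen vial, so the masters never thaw.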